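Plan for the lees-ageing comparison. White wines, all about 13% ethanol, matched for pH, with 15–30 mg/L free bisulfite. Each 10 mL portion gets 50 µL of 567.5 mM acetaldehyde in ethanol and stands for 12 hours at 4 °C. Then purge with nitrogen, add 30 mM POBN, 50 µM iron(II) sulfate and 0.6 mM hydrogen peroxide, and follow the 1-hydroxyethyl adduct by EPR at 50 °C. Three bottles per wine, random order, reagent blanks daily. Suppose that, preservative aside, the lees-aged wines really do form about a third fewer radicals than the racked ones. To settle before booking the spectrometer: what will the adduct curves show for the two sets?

The addition gives about 2.8 mM acetaldehyde against roughly 0.2–0.5 mM free bisulfite. Binding is tight, so even at 50 °C little bisulfite should remain to consume the 0.6 mM peroxide. The leftover acetaldehyde, about 2.3–2.6 mM, is similar across wines, and the extra half percent of ethanol is common to all.

Could that excess alter radical formation or trapping? Ethanol, at about 2.2 M, outnumbers it nearly a thousandfold, so acetaldehyde takes a negligible share of hydroxyl radicals. Nor should it compete appreciably with 30 mM POBN for 1-hydroxyethyl radicals. Reversible binding of peroxide would be minor and nearly equal in both sets.

An equal dose need not have an equal effect, however. Lees-aged wines may owe some protection to thiols, which acetaldehyde can bind, and that error would not cancel. Erasing the contrast would require disabling most of the extra protection. Glutathione and similar thiols form weak, rapidly reversible hemithioacetals, with roughly a tenth or less bound at this concentration. Free cysteine can form a more stable thiazolidine, but it is usually a small part of the pool. Slight narrowing of the gap is plausible, while its disappearance is unlikely.

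Finally, the sets could differ in how quickly they reduce the adduct to silent products. Extra reductants in lees-aged wine would tend to lower the later signal further, affecting the exact peak ratio more than the early slope or the ranking.

Both sets should therefore show a rising adduct signal that levels off and may then decline, with the lees-aged curves lying below the racked ones. Their initial slopes should be about two-thirds of the racked values, and their maxima roughly a third lower. With consistent purging and timing from peroxide addition, the spectrometer can be booked for the plan as written.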